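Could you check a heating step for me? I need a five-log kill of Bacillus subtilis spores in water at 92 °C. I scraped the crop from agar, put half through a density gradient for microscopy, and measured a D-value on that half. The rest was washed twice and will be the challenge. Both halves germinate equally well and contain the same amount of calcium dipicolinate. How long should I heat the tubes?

Measure killing in the twice-washed half first. Lightly washed spores, especially from plates, survive wet heat better than gradient-purified spores of the same harvest, even when germination, calcium dipicolinate and core water match. Five times your D-value will probably be too short.

Heat the actual challenge in water at 92 °C, plate timed samples, and plot log10(survivors/starting count). Read where it reaches −5, since the curve may bend. Add heating lag and a batch margin, then verify with that preparation at the load's coldest point. No established correction factor can replace this measurement.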